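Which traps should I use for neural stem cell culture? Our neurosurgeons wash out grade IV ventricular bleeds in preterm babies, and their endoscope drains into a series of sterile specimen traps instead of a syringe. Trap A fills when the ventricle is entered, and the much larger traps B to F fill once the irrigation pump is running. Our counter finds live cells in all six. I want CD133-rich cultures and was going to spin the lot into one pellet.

Your series arises as standing cerebrospinal fluid drains into A and irrigation then flushes the ventricle into the rest. Those fluids grow differently. After three passages, expect a CD133-positive majority from the undiluted fluid but only around a quarter from washes, so one combined pellet would probably cost you purity.

Have A disconnected before the pump starts. Centrifuge it by itself (370 × g, 10 minutes) and give it its own coated flask of stem cell medium. The supporting evidence is sparse, so culture B to F apart and compare CD133 within each baby at passage 3.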